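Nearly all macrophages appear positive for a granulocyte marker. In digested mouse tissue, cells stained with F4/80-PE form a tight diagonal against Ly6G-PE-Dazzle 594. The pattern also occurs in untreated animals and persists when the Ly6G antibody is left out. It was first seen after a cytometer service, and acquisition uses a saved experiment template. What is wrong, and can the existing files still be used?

This is almost certainly undercompensated PE spillover into the PE-Dazzle 594 detector. The signal persists without the Ly6G antibody, so it cannot be Ly6G staining, and a tight diagonal is what one dye produces when read in two detectors. The service probably changed detector sensitivity or alignment, while your template kept applying the old compensation matrix.

To confirm it, run a PE-only control in that template. With correct compensation, PE-positive and PE-negative populations have the same median in the Dazzle channel. If the positives sit higher, run instrument QC, check that signals are on scale, and record fresh single stains for the whole panel. Use controls at least as bright as your samples and the actual Dazzle antibody lot, since tandems vary. Calculate a new matrix and update the template.

If the spillover is extreme or will not compensate, ask the facility to check that the filters and dichroic mirrors went back in the right positions. Macrophage autofluorescence can also form a diagonal, but it would show in unstained cells and fits the timing less well.

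The existing files are very likely usable. Most digital cytometers store uncompensated values with the matrix alongside, so you can apply a replacement in FlowJo or similar software. Use single stains recorded after the service at the same voltages or gains as the samples. If you have none, record them now, before anyone adjusts the instrument, and check that QC has been stable since the service. Failing that, your sample without Ly6G can guide an estimate of the PE coefficient, which you should document as a retrospective correction.

After correction, macrophages should centre near their unstained background, with neutrophils forming a separate Ly6G-bright population. Some spreading will remain, so set the gate using the control without Ly6G. Reanalyse every run since the service, because a Ly6G exclusion gate may have discarded macrophages. Repeat experiments where signals were off scale or the populations still cannot be resolved.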